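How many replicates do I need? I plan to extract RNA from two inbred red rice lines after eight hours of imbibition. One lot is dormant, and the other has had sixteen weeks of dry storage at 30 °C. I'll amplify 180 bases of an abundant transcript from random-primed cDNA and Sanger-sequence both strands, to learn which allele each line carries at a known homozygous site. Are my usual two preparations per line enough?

Your lots share a protocol but not a past, and what seeds have been through can persist into the extract. Warm afterripening like yours can lower the RNA Integrity Number from 8–9 to 6–7, even after imbibition. If you were comparing expression, storage and RNA quality would be entangled with the difference between lines.

But you are reading the identity of a base. Moderate fragmentation leaves plenty of template for a short product from an abundant transcript, and it doesn't turn one homozygous allele into another. The stored lot may well score lower and will still give the same call. Go ahead with two preparations per line and read both strands as usual.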